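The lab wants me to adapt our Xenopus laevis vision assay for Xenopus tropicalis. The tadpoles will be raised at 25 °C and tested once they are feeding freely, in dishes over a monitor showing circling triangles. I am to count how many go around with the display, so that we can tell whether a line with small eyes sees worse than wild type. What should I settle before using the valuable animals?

The feeding schedule comes first. Taking tadpoles straight from a tank full of food seems natural, but in laevis around stage 48, satiated animals often swim too little for anyone to score their direction. If that happened here, I could blame the eyes for simple inactivity. Withholding food for 24 hours works in laevis reared at 16 °C. All of this comes from practical experience, and my animals are a different species kept much warmer. I'll start from that fast and check that it helps and that they tolerate it.

1. I'll split a wild-type clutch, leaving half without food for 24 hours and feeding the rest just before testing. I'll look over the fasted animals and stop if they weaken.

2. I'll run several dishes from each half at the same time of day, with three to five tadpoles per 15 cm dish of clean medium.

3. I'll circle the triangles around the outer part of the dish at 18 degrees per second. After 15 minutes, I'll record each animal as clockwise, counterclockwise or other, noting whether the others are motionless, crossing the center or colliding.

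4. I'll reverse the display, score again after 15 minutes, and average the two phases.

5. I'll work out the share that swim and, separately, the share of swimmers that follow. A single combined figure would hide which of these is low.

The real comparison will need blind tropicalis as a baseline, since some animals go the right way without seeing anything. Any later color-avoidance work will start with food before and during training, given that hungry laevis fail to learn it.

If fasting gives more scorable animals and leaves them healthy, I'll adopt it. If fed ones serve equally well, I'll keep feeding. I'll then put the small-eyed, wild-type and blind groups on that one schedule.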